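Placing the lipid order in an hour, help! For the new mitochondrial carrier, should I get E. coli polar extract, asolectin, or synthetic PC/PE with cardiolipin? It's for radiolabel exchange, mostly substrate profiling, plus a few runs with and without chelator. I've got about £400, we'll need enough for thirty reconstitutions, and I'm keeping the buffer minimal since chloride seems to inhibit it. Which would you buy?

I'd buy synthetic DOPC, DOPE and tetraoleoyl cardiolipin, and mix them at about 70:25:5 by weight. Mitochondrial carriers generally need cardiolipin for good activity, and defined lipids make your chelator comparison cleaner, since extracts can bring variable amounts of divalent metal.

Thirty reconstitutions at 10 mg each need 300 mg, so order at least 300 mg DOPC, 100 mg DOPE and 25 mg cardiolipin to allow for repeats. Check the total with VAT and shipping, as £400 may be tight. If it's over, use egg PC with 5% cardiolipin, a well established carrier mix that is fine for substrate profiling.

Asolectin is the cheapest fallback, but it varies between batches and needs acetone washing and added cardiolipin. E. coli polar extract already contains cardiolipin and is worth trying, blended 3:1 with egg PC, if the first mix gives poor activity.

For a chloride-free buffer, use 20 mM HEPES or PIPES adjusted to pH 7 with NaOH, and check that your substrates aren't hydrochloride salts. If you collect liposomes on filters, include about 50 mM sodium gluconate in the wash, because anionic vesicles can be poorly retained at low ionic strength. Gel filtration avoids that problem.

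All these mixes are anionic, and in minimal buffer a chelator can stop uptake, probably by destabilising the membrane, which mimics calcium regulation. Use EGTA, since EDTA binds magnesium strongly, and keep about 1.5 mM free magnesium (as sulfate) in both conditions, from reconstitution through to washing.

When the lipids arrive, mix them in chloroform, dry single-use portions in glass and store them under argon or nitrogen at −20 °C.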